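When a dated evolutionary tree fails its statistical checks, it is tempting to blame the molecular clock. The culprit may instead be the root, chosen beforehand and held in the wrong place, which forces branches into durations that their mutations contradict.

Such errors can also pass unnoticed. Tell a genetic model that a species expanded once, when it expanded twice, and it may date just one event while fitting acceptably. In each case, a decision made before fitting reappears disguised as a finding.

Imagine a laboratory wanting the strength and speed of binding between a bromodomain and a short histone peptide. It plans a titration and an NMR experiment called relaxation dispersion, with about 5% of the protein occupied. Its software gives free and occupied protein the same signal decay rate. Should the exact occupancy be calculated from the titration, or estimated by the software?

The common decay rate is the advance decision here, and occupancy, like those dates, must adjust to it. Even a small, loosely held peptide can shuffle between poses, hastening the bound signal's decay. The software turns out to compensate by lowering occupancy. Binding can look ten times too weak while the fitted frequency shifts are correct, though how often is unknown.

The laboratory should take the first route. It should inspect the titration for signals that stay faint near saturation, fix occupancy from the titration's dissociation constant, and let the bound state have its own decay rate, using data from two magnetic fields.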